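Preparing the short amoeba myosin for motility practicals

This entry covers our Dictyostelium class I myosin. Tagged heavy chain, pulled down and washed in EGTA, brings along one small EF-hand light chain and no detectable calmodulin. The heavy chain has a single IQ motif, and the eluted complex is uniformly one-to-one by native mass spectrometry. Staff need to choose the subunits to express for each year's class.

1. Accept the recovered chain. Washing can conceal calmodulin when a neck has several motifs and only its tightest partner stays bound. Here the only site remains filled after washing, which leaves no vacancy to explain.

2. Coexpress the heavy chain with that light chain, because the pair accounts for the whole neck. Calcium pulldowns and calmodulin titrations are unnecessary for this preparation.

3. Purify in the usual EGTA buffer, since the complex survives it, and run a gel to confirm that both subunits are present.

4. Assay gliding in standard buffer, as there is no missing chain to replace.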